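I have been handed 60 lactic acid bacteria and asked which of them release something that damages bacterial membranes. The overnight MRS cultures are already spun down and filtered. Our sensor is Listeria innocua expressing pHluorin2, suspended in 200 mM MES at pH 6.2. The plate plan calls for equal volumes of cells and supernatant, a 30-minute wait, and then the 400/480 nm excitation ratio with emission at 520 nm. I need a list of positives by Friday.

These cultures will be acidic and full of lactate, which can dim pHluorin2 and erase both excitation peaks despite all that MES. The ratio could then invent hits or hide real ones. I will bring each supernatant to pH 6.2 with NaOH first, and add a reading at 440 nm. A ratio counts only if F440 < (F400 + F480)/2, even in wells that look negative. Failures get a pH check and a rerun. How often the peaks vanish is unknown, so I will also scan a known producer's sample with sensor cells, both raw and neutralized.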